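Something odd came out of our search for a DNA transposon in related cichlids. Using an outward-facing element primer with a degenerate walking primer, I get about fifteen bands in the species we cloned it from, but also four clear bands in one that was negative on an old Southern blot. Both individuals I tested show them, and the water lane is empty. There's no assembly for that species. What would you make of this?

They could well be diverged relatives of your transposon that the Southern missed, but walking PCR misprimes so readily that I wouldn't believe it without sequence. Mispriming would also repeat between individuals and leave the water clean.

- Run each primer alone, and discount bands that still appear.
- Reamplify with a nested element primer, with the original species as a positive control. Real products should shorten by the predicted amount.
- Sequence the candidates. Look for element sequence continuing beyond your primer to the terminal repeat, then flank. A match to the primer alone means mispriming.

Confirm any junction with specific primers on freshly extracted DNA. If its flank also adjoins the element in your original species, consider cross-contamination before claiming a shared ancestral insertion. If results stay ambiguous, try amplifying a conserved part of the transposase.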